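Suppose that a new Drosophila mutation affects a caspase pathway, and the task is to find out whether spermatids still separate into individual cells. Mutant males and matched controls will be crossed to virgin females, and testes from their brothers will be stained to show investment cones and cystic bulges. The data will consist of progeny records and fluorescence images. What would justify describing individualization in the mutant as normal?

Most investigators would first look for offspring, coordinated cones and large bulges. Yet all three can be present when only about half the cysts are normal. This combination is known from one mutant, and its frequency is unknown. Scattered cones and small bulges point to a defect, but a healthy appearance calls for electron microscopy.

Prepare at least two to three testes each from the mutant and a matched control. Males two to four days old, reared at 25°C, are suitable. Because immature spermatids normally share cytoplasm, choose central cysts with differentiated mitochondrial derivatives. Some of these will still be individualizing and can resemble failures, so score the control identically.

Record whether each of the 64 spermatids has its own membrane. Then record retained cytoplasm separately, since an enclosed spermatid can still carry large fingers of it.

Report a defect if either fault clearly exceeds the control level, however fertile the males are. Otherwise, give the counts and state that no large defect was detected. Without electron microscopy, report only fertility and cone appearance.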